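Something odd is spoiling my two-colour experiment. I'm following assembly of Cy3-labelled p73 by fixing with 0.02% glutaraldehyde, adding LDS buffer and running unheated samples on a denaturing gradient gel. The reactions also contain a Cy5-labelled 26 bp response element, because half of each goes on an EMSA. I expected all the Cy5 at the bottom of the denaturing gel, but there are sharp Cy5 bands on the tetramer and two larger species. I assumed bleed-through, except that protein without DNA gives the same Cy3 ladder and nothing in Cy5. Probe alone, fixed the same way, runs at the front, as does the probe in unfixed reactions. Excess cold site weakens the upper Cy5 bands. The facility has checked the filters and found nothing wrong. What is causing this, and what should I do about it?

Almost certainly, your probe is held in fixed p73 complexes. Glutaraldehyde reacts poorly with duplex DNA, but crosslinked subunits can hold their site through unheated LDS. Your controls fit this, and the larger species are probably higher oligomers carrying DNA, so Cy5 usefully shows which assemblies have probe on them.

The DNA could be trapped or covalently attached. To check, split a fixed, quenched reaction. Leave one part alone, heat one at 95°C for five minutes, and digest one with proteinase K. Release by heat, with the Cy3 ladder intact, favours trapping, while release only by protease suggests covalent attachment. Also add 100-fold cold site before or after fixation, since probe held either way should resist the late addition.

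For clean assembly gels, heat if the ladder survives, or try 0.005 to 0.01% glutaraldehyde. Quantify oligomers by Cy3 and binding by unfixed EMSA, because probe retention may be incomplete.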